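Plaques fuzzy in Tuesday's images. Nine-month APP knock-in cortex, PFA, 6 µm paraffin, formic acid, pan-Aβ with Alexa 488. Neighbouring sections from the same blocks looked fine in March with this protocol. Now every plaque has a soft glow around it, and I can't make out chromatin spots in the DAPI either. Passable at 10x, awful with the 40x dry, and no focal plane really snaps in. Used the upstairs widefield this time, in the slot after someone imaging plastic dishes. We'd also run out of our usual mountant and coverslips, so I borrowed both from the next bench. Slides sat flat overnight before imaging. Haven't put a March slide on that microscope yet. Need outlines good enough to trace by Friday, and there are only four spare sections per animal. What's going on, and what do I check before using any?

My bet is spherical aberration from the 40x correction collar being left set for plastic dishes. Blurred DAPI points to optics, so don't cut into your spares.

Set the collar, if there is one, to 0.17 mm, then adjust while refocusing until chromatin looks crisp. Check the lens for oil, and face the coverslip towards the objective.

Then image a March slide. If it's also fuzzy, the microscope is responsible, so try another objective or your original microscope. If it's sharp, suspect the borrowed coverslips (wrong thickness or two stuck together), then a thick or mismatched mountant layer. Soak one coverslip off in PBS and remount with a single No. 1.5 and a thin layer of your usual mountant.

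If Friday gets close, an oil objective on sealed slides is more forgiving.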